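Does a sample stop changing when we stop working on it? In plasma kept for many months at −80°C, apolipoprotein F gradually leaves the low-density lipoprotein particles that carried it. Separation by size then shows a new, smaller species, and measuring only the particles understates what they originally held.

Boiling is no guarantee either. The protein partners SpyCatcher and SpyTag can apparently continue bonding in storage after being boiled in detergent, possibly because SpyCatcher refolds. A delayed gel then exaggerates the original coupling. The mechanisms differ, but both results depend on the sample's age.

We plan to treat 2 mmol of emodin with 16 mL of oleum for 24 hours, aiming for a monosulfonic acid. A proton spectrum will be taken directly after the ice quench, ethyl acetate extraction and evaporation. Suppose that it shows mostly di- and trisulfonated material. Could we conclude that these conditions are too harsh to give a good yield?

That conclusion treats one reading of a still reactive mixture as final, when its components may be turning into others. The quench, like freezing or boiling, only appears to end matters. The polysulfonic acids, like the bound apolipoprotein, are the dwindling form, so the early spectrum understates the attainable yield and could condemn a good route. Unlike the protein analysts, however, we want the later form.

How far the change goes is a fact peculiar to emodin. All the extra groups leave within about three hours in acetonitrile/hexane at room temperature, presumably by hydrolysis, giving one monosulfonic acid with no lasting disulfonated isomer.

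1. Keep the oleum conditions, and label the first spectrum with the time since quenching.
2. Stir the entire unneutralised crude in acetonitrile/hexane at room temperature.
3. Repeat the spectrum at one and three hours, using an internal standard and including both layers and any solid.
4. When the polysulfonated signals are absent, purify on silica with 10:1 ethyl acetate/ethanol.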